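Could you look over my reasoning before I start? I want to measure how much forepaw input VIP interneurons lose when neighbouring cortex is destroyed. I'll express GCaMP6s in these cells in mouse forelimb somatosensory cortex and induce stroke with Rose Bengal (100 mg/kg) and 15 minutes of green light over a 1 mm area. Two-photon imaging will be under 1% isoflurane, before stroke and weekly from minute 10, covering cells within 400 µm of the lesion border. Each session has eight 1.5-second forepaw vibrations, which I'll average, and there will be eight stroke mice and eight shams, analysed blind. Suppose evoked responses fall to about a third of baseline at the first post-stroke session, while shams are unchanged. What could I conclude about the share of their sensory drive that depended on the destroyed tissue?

Photothrombosis clots vessels within minutes, and the ischaemic core launches spreading depolarizations through neighbouring cortex, especially over the first hours. Each floods neurons with calcium, then suppresses responses for minutes or longer. By day 7 I wouldn't worry much, but your first session is at minute 10, within 400 µm of the border. So even cells with intact inputs could respond weakly. Averaging eight trials won't remove a suppression spanning them all, and shams won't share it.

You therefore couldn't conclude that two thirds of their drive depended on the destroyed tissue. I'd treat that session as acute suppression and estimate lasting loss from day 7, remembering that this also reflects altered excitability and early rewiring.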